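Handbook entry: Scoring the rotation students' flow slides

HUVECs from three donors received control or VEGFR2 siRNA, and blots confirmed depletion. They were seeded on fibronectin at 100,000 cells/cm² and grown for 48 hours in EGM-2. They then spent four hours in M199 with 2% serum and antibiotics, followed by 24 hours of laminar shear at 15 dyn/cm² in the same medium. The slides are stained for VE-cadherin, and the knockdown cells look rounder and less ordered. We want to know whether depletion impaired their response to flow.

1. Compare knockdown with control directly, within each donor, using the slides you have. This comparison can mislead when cells are sheared in EBM-2 with 2% serum, where HUVECs align and elongate despite VEGFR2 depletion. These cells were sheared in M199, where the requirement shows even without growth supplements, so no additional medium arm is needed. Their earlier growth in EGM-2 is suitable.

2. Check that the monolayers are intact. Gaps alter the shape of neighboring cells and make outlines harder to trace.

3. Outline more than 500 cells across at least five fields per channel, using the VE-cadherin signal. Code the images first and sample the same positions on every slide, so that expectations do not influence which cells you measure.

4. Fit an ellipse to each outline and divide its major axis by its minor axis. This gives elongation, which equals 1 for a round cell and rises as the cell lengthens.

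5. Measure the angle between each major axis and the flow direction. Using angle limits fixed beforehand, report the parallel and perpendicular fractions separately. A low parallel fraction alone cannot distinguish random orientation from cells turning across the flow.

6. Summarize each measure per channel, then estimate the knockdown effect and its confidence interval with donor as a blocking factor. Cells in one channel share their treatment, so counting them as independent replicates would overstate precision.

7. Read the result as usual. If knockdown lowers elongation and the parallel fraction, conclude that VEGFR2 depletion impairs both responses under these conditions. Record the medium, serum, shear and duration with the conclusion so that others can repeat the work.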